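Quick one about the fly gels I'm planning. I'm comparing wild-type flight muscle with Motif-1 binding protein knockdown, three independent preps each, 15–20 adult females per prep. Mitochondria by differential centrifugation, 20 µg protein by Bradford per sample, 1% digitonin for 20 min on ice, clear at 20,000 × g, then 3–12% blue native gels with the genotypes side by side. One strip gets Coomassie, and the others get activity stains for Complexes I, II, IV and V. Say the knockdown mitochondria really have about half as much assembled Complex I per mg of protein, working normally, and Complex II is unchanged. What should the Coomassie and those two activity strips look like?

I'll check the amounts first. Flight muscle is packed with mitochondria, so 15–20 flies should yield roughly tens of micrograms to over a hundred, enough for 20 µg samples. If I assume about 10–20 µl of 1% digitonin, that is 100–200 µg of detergent, or 5–10 g per gram of protein. That is a normal solubilising ratio, so I don't expect detergent to run out in either genotype.

Could unequal loading fake or hide the difference? It would take an error near twofold, whereas Bradford and pipetting errors are more like 10–20%. Complex I is roughly 5–10% of mitochondrial protein, so losing half barely alters the normalisation. Differences in purity are already covered by the stated per-milligram premise, and a loading error would move Complex II along with Complex I, making it visible.

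Next I wonder about saturation. I'd have roughly 1–2 µg of Complex I in a wild-type lane and half that in the knockdown, both comfortably visible with Coomassie. A bath containing millilitres of NADH and tetrazolium has ample substrate, but formazan deposition eventually levels off, so long development could compress the difference. Complex I usually stains within minutes to tens of minutes, while Complex II takes longer. Imaging each strip as its bands develop is enough to deal with this.

So I expect the Coomassie strip to show the Complex I band, near 1 MDa, at about half the wild-type intensity, counting any Complex I supercomplexes above it. The other major bands should look similar unless the knockdown also affects them. The Complex I activity strip should show purple bands at the same positions, also about half as strong before saturation, so activity relative to Coomassie signal is unchanged. The Complex II strip should show a much lower band of equal intensity in both genotypes, although that band may be hard to pick out with Coomassie.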